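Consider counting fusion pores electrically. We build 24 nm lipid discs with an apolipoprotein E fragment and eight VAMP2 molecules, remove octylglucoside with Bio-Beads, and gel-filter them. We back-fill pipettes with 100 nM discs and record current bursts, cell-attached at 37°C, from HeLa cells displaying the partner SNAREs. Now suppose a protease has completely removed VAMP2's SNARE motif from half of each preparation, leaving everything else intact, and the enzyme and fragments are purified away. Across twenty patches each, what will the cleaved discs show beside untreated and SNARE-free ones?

We expect the cleaved discs to behave like SNARE-free ones, giving mostly silent patches with only rare bursts, while untreated discs give bursts much more often. Without its SNARE motif, VAMP2 cannot zipper with the partners on the cell, so we lose both docking and the force that drives fusion. Could the apolipoprotein scaffold itself perforate a membrane held close to it? Its lipid-binding faces are already buried against the disc rim, which makes that unlikely. Moreover, any leak that needed docking would also disappear on cleavage, and any that did not would be shared by all three preparations. We therefore predict that cleavage will reduce burst frequency to roughly the SNARE-free background.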